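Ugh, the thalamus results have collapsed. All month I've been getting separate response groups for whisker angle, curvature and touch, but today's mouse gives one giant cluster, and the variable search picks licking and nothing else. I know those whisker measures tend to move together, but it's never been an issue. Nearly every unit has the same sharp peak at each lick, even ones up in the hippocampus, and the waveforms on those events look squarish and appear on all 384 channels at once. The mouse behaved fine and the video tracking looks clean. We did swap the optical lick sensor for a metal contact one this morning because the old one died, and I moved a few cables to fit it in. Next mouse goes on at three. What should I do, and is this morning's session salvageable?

This is almost certainly electrical artefact from the metal lick sensor. Square events on all 384 channels aren't spikes, and their shared timing would swamp your clustering. The session is probably salvageable.

Before three, fit an optical sensor if you can borrow one, or disconnect the contact circuit and score licks from video. Check the ground and reference leads too, since moving cables may have loosened one or created a loop. Test with the probe in saline, bridging spout and bath with a wet swab, with the sensor connected and then disconnected. If the artefact persists without it, restore the old cable routing and ground everything at one point. Watch the raw traces during the next mouse's first licks.

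For this morning's data, work on a copy of the raw file. Find each contact onset and offset, and interpolate across the transients before filtering, starting with about 2 ms either side and widening as needed. Then apply common median referencing and sort again. Treat those gaps as missing time, and check that the sharp hippocampal lick peaks disappear and your whisker groups return.

If the amplifiers saturated for long stretches, drop whole lick bouts and analyse the remaining touches. Either way, leave this session out of any claims about lick coding.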